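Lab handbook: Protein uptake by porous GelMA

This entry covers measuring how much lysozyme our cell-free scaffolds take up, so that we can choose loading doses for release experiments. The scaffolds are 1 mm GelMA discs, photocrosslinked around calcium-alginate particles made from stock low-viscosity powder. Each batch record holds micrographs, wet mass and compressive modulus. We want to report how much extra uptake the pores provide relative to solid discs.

Most people would wash with citrate and start loading. Citrate only removes calcium, however, so long alginate chains can remain trapped and bind lysozyme.

1. Before making particles, stir 20 mg/mL alginate, covered, at 80 °C for three days, because shorter chains (about 16 kDa) escape more readily.
2. Dialyze at a 3.5 kDa cutoff to retain them, then freeze-dry.
3. Leach cured discs in 55 mM citrate/PBS at 37 °C for 48 hours, because diffusion is slow.
4. Before measuring uptake, confirm that fluorescein-labeled alginate leaves pilot disc centers, because labs report mixed results.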